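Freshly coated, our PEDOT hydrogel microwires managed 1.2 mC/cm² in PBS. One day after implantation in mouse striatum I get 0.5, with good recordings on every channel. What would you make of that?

That looks like the normal drop from saline to tissue. Assuming these are charge injection limits from voltage transients, retaining about 40% is unsurprising, as severalfold reductions in vivo are common. Ions move less freely through tissue, and adsorbed protein restricts access to the coating during a short pulse. Good recordings are reassuring about the connections, although they say little about stimulation capacity.

Some of the drop may predate surgery. Drying and ethylene oxide sterilisation can lower the injection limit of PEDOT/PVA-taurine even when charge storage capacity looks unchanged. Your formulation or process may behave differently, so pulse test a spare in PBS before and after the same treatment.

The measurement itself may contribute. Tissue adds a much larger access voltage, and incomplete subtraction makes the limit look too low. Use the same pulse width as in PBS and read the electrode potential just after the cathodic phase ends, within an interphase gap of around 50 to 100 µs. Check the resting potential and reference too, since limits defined against Ag/AgCl don't transfer directly to a steel screw or Pt wire.

I'd carry on, using 0.5 mC/cm² as the present electrochemical ceiling and working below about 0.35 to 0.4. For a 1,000 µm² site, 0.35 corresponds to 3.5 nC per phase, or about 18 µA at 200 µs. Tissue tolerance is a separate limit, so use the lowest effective current. If you need more charge, longer pulses or a larger exposed area will help.

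Repeat the transients and impedance on days 3, 7 and 14, expecting some further decline as the tissue response develops. I'd only suspect coating damage if a channel changed abruptly or approached bare metal values. In that case, retest it in PBS after explant and gentle enzymatic cleaning, looking for recovery towards the sterilised spare's value, which may be below 1.2. Inspect it too, since good readings don't exclude detachment.

For the next batch, take your PBS baseline after sterilisation and full rehydration, so any processing loss is kept separate from the effect of tissue.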